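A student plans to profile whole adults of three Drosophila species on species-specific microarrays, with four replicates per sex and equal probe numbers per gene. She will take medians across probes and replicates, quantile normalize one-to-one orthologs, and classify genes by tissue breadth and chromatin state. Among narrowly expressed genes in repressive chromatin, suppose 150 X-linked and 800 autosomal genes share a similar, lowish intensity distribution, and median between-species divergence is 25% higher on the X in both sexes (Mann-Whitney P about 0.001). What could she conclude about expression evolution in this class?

The comparison is between genes of similar tissue breadth and chromatin state, so those broad differences in gene content are already accounted for. Their lowish intensities deserve a moment's thought, because weak signals are measured less precisely, and error adds to apparent divergence between species.

To create an X-linked excess, however, that error would have to be greater for X-linked genes. Here the two sets have similar intensity distributions, the same number of probes per gene and the same replication, and they are measured and normalized together. They should therefore carry about the same error. Taking medians reduces it further, and what remains would raise divergence in both sets, tending to shrink their proportional difference. Noise is a poor explanation for the result.

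With 150 and 800 genes, a P value of about 0.001 is good evidence that the distributions differ, and a 25% higher median is an appreciable effect. Its presence in females also shows that it is not peculiar to expression from the single male X.

She could conclude that, among narrowly expressed genes in repressive chromatin, adult expression has diverged faster on the X than on the autosomes in these species. This is a faster-X effect of about 25% in measured divergence, present in both sexes. It is consistent with more efficient selection on recessive beneficial X-linked mutations, although divergence alone does not identify the cause.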